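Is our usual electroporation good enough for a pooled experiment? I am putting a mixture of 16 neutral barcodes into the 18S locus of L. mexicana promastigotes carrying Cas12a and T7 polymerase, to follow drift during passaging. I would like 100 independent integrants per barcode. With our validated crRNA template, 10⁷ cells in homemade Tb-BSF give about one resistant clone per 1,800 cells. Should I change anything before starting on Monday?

No, go ahead with your usual protocol. Buffer becomes a bottleneck when a library demands millions of independent transfectants. At that scale, you would pair Cas12a cutting with the Lonza Basic Parasite kit and load 10⁸ cells per cuvette, because the kit improves efficiency roughly 20-fold.

You have only 16 barcodes, so you need 16 × 100 = 1,600 integrants. One ordinary cuvette should give 10⁷ ÷ 1,800, or about 5,500, which is more than three times your target. Pulse in Tb-BSF, select normally, and carry well over 1,600 viable transfectants at every passage.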